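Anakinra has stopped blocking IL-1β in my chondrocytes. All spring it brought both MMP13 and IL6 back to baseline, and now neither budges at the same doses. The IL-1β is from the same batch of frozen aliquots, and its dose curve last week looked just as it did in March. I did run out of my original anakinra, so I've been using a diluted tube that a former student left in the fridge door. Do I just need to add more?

No, replace it. That tube is by far the likeliest culprit, since the failure followed the switch and your IL-1β curve hasn't changed. Dilute protein can stick to plastic or degrade over months in a fridge door, and you can't be sure of its original concentration. Adding more would still leave you with an unknown dose.

Get a fresh syringe of anakinra, or recombinant IL-1Ra if that is quicker. On one plate, run untreated cells, IL-1β alone, and IL-1β with either the old or the new inhibitor at your spring doses. A 100- to 1,000-fold excess over IL-1β, added 30 to 60 minutes beforehand, is typical. If only the new stock brings MMP13 and IL6 down, discard the old tube and repeat the experiments that used it.

If both fail, check your dilution arithmetic, remembering that the clinical syringe is about 150 mg/ml. Then try fresh medium and an earlier passage of cells.

Keep the new stock concentrated at 2 to 8 °C, protected from light and away from the door. Make working dilutions on the day in medium or PBS containing 0.1% BSA.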